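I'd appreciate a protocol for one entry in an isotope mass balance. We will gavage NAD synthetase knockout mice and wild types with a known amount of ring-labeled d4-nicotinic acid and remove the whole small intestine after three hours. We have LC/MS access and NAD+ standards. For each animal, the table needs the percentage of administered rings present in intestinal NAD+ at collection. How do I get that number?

Count the labeled NAD+ and divide by the dose. Label counting misleads when the question is how much the NAD+ pool grows in synthetase-deficient intestine, since nicotinic acid raises unlabeled NAD+ there. Your table asks where the administered rings are, and labeled NAD+ measures that directly in both genotypes.

1. Record the moles of tracer each mouse receives, using the concentration of the saline dosing solution and the volume delivered.
2. At three hours, remove the small intestine, quickly flush out its contents with cold saline, blot it, weigh it and freeze it. Pulverize the whole organ while frozen so that your sample represents its full length.
3. Grind a weighed portion at 50 mg/mL in ice-cold 50% methanol. Add 600 µL of chloroform to 600 µL of this homogenate, mix, and spin at 13,000×g at 4 °C for 10 minutes. Extract the aqueous phase again in the same way, then dry it, dissolve it in a known volume of water and filter.
4. Quantify M+3 and M+4 NAD+ against your standard curve, with the normal correction for natural abundance. Add the two together, because a retained ring can appear at either mass.
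5. Multiply that concentration by the final extract volume. This gives the moles of labeled NAD+ from 30 mg of tissue. Multiply by the organ's mass in mg and divide by 30 to get the amount in the whole intestine.
6. Each labeled NAD+ molecule holds one administered ring, so percentage of dose = 100 × moles of labeled NAD+ in the intestine ÷ moles of tracer given.

Do the calculation separately for each mouse, using its own dose and organ mass. Enter those percentages in the table as the share of the dose in intestinal NAD+ at three hours, with a mean and confidence interval for each genotype.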